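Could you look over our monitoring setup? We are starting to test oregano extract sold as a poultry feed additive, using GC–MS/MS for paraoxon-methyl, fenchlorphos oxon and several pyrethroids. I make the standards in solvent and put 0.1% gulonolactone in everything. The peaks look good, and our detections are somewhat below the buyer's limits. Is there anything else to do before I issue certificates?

Hold any lot where either oxon exceeds roughly half its limit. In herbal extracts these two can read half their true value, although you would expect enhancement. Gulonolactone plus matrix may be the cause, even while it helps some pyrethroids. The evidence comes from a different material, so test your oregano. Spike cleaned extract, subtract its unspiked response, and divide by an equivalent solvent standard's response, with and without protectant. If suppression appears, try protectant-free injection or matrix-matched calibration. Before certifying, confirm 70–120% recovery with an independent pre-extraction spike at the limit.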